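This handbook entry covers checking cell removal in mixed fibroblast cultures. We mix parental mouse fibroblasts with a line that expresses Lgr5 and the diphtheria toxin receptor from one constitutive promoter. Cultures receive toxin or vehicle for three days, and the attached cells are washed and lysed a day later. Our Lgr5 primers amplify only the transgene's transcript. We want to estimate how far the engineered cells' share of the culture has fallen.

1. Consider whether survivors could replace the signal. In Lgr5-DTR stomach corpus, they apparently induce enough Lgr5 to conceal ablation, making counts of chief cells stained for intrinsic factor necessary. Reports vary, so compare both readouts when working there. Here, the promoter is constitutive and parental cells lack the transgene, so ordinary qPCR is suitable.
2. Normalize to a stable reference gene, because RNA input varies.
3. Estimate the fractional reduction against vehicle as 1 − 2^(−ΔΔCt), because this transcript follows the engineered cells' share of the culture.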